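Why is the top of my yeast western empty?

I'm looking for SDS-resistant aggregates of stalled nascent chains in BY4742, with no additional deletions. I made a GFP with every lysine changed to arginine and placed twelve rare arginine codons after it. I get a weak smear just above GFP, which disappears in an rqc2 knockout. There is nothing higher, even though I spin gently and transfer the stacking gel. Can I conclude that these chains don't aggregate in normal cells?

No. Your smear indicates CAT tailing, which lysine removal permits, but this reporter under-reports aggregation. Lysine-free GFP accumulates poorly, so an empty upper gel is expected.

Switch to HA-tagged Protein A ZZ, which tolerates losing its lysines. Replace them all using yeast-preferred arginine codons, then add a hammerhead ribozyme and in-frame GFP without an intervening stop. Adopt both changes, as nobody can yet assign the benefit to just one. Check that versions terminating before the ribozyme are similarly abundant with and without lysines, then look for a much slower, Rqc2-dependent smear.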